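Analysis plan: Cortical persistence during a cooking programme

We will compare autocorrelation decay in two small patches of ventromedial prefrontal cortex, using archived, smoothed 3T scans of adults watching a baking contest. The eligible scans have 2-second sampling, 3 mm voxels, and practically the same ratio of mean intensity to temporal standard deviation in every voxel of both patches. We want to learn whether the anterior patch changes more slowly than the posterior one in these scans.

Where temporal signal-to-noise ratio (tSNR) varies across this region, lower values can accompany longer decay, a relation that differs between labs and normally warrants checking. Our eligible scans have essentially uniform tSNR within and between patches, leaving no tSNR differences to adjust for.

We will therefore fit a·exp(−bt) + c to each voxel's autocorrelation over lags up to 100 seconds, record when the fit reaches 0.1, and flag those that never do. We will compare the patches within participants and report the unadjusted map.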